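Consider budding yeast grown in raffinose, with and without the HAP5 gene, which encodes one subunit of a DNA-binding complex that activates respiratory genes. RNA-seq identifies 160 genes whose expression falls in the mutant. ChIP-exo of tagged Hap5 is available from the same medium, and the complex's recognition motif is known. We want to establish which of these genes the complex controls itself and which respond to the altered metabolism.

A ChIP peak arises when a protein occupies DNA, becomes crosslinked and is captured by an antibody. Failure of either later event looks just like an empty site. For this complex, expect to miss about a third of occupied sites, especially from 200 bp upstream to 100 bp downstream of transcription starts, possibly because initiation machinery interferes. Evidence for other factors is thin, so check recovery of independently established targets.

It follows that absent peaks cannot establish indirect regulation. Another good ChIP dataset may recover many sites, but it shares those requirements, so two negatives remain inconclusive.

Motifs are unaffected by capture, so scan every promoter, including just downstream of the start. A responsive gene with a promoter peak over a motif is likely direct. One with only a motif remains a candidate, particularly if the motif is proximal or the gene respiratory. One with neither is likely indirect. Discount diffuse gene-body peaks, which heavy transcription can produce.

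Resolving candidates requires evidence independent of crosslinking and antibodies. Bound proteins change how readily UV joins adjacent pyrimidines, so motifs containing them can report occupancy.

1. Map these dimers by deep, replicated CPD-seq in irradiated cells and irradiated naked DNA, which controls for sequence.
2. Normalize by total dipyrimidine reads. At each position around each motif, on both strands, calculate cell − naked and log2[max(cell, 10)/max(naked, 10)]. The floor steadies low counts.
3. Take known sites as positives and several thousand motifs at least 100 bp inside coding regions as negatives. Select positions by information gain, keeping both enhanced and suppressed damage.
4. Train a classifier, such as a random forest, and score every motif. Count cross-validation misses and false positives, which ROC area can conceal.
5. Confirm that footprints disappear in a deletion strain withheld from training, and compare Hap5 dependence among footprint-only, ChIP-only and shared targets.

Weak footprints can escape detection, and occupancy does not prove regulation, which motif mutation tests.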